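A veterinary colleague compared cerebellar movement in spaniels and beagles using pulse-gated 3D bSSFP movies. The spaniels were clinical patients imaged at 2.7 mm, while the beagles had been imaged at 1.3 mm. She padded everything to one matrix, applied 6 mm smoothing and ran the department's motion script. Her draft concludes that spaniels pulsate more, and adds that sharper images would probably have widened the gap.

Sharper images might instead erase the gap. The script uses phase-based optical flow, which deduces movement from changing intensities. Large voxels straddling cerebellum and fluid may therefore contribute false displacement. Inflation can appear past roughly 1.8 mm and survive her padding and smoothing, although support is limited and the canine threshold is uncertain.

She should withhold the breed claim and acquire spaniels at 1.3 mm. To assess the existing data, she should run both protocols twice in the same dog and check whether they differ by more than the repeats do. Rescaling has no established basis.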